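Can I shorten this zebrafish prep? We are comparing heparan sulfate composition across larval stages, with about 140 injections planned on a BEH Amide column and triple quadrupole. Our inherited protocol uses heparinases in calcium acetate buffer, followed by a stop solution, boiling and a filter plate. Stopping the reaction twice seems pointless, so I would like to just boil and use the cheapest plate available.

Check whether that stop solution is EDTA, because you want 2.5 mM EDTA after digestion, in excess over calcium and magnesium. Boiling handles the enzymes, while the chelator looks after your column. Leaving it out reportedly makes BEH Amide separation decay quickly, blurring the isomers you are comparing. That is a single lab's experience, and calcium's involvement is assumed, so reinject pooled larval digest regularly to check resolution. As for plates, buy regenerated cellulose. Polyethersulfone and polypropylene versions can fill your spectra with PEG-like peaks.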